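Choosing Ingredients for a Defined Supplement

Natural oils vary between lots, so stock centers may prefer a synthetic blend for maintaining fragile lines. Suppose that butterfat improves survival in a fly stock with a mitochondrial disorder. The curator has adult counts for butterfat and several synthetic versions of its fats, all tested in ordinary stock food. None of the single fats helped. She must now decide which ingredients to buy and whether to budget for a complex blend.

Her purchase depends on whether those negatives are real. Stock food commonly contains nipagin, a preservative that can impair mitochondria and hide a purified fat's benefit while the natural source still rescues. She could therefore buy a blend where one fat would suffice.

If it is present, she should first test each fat, butterfat and no supplement with and without nipagin, including healthy flies to reveal toxicity. She should then rank fats by survival gained over the matching unsupplemented food. Masking is known from only one mutant, so her own comparison should decide the order.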